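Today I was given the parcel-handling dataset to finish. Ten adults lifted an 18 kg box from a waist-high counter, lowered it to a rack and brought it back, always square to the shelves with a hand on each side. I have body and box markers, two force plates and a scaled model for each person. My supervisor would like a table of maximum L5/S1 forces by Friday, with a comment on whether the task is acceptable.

A rushed table would probably overstate the maxima, perhaps by a quarter at worst, and put them too near the instants of pickup and placement. The quick calculation gives each hand F = −(m/2)(a − g), using box mass m, acceleration a and gravity vector g. It pretends the counter stops helping all at once, whereas the handover is gradual and tends to coincide with the greatest back load. Fixing a box model to the hands would keep that flaw.

For Friday, I'll first pick out pickup and placement from vertical box position, bearing in mind that the box can stir before it is fully held. I'll break every phase into quarters and list early and late peaks in separate columns. Anything from quarter one or four gets marked provisional, however tidy it looks.

My main check will be the vertical pelvis residual, the made-up force that balances the model given the plate data. Its peak must be under 5% of peak net external force, and its root-mean-square (RMS) under 5% of that force's RMS. RMS alone could let a bad trial through, so I'll overlay the residual on the spinal curve and distrust whatever lines up with a spike.

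The middle-half loads can go in with more confidence, clearly distinguished from task maxima. My caption will say that transfer peaks have uncertain size and timing and lean high.

The verdict on acceptability has to wait for six-axis handle load cells, recorded together with ground reactions. I'll use the box markers to express forces, moments and application points in lab coordinates, apply them over the entire cycle, and delete the box's mass to avoid double counting.

I won't just subtract 25%. Support for that figure is slim, other groups' findings vary, and it refers to simulated resultant force, not measured compression. Analysing the instrumented lifts both ways will show our own error.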